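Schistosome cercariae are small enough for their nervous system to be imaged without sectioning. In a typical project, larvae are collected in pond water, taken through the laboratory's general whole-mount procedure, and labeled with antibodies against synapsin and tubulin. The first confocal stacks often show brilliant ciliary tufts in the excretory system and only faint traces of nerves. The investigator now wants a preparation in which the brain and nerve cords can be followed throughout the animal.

Bright cilia beside faint nerves should prompt a search of the procedure for Proteinase K. Although the tegument invites digestion, five minutes at 2 µg/mL often erases neural tubulin labeling while sparing flame cells. Synapsin staining also suffers, probably through epitope cleavage. Further digestion is therefore the wrong remedy.

Prepare fresh larvae without protease:

1. Mix the suspension vigorously with an equal volume of 8% formaldehyde in artificial pond water, and fix for 2 hours.
2. Rinse in PBSTx (PBS with 0.3% Triton X-100).
3. Permeabilize for 20 minutes in 1% SDS in PBS. Room temperature avoids precipitation.
4. Rinse, then block for 2 hours in PBSTx containing 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
5. Apply primary and then fluorescent secondary antibody (1:400–1:500), each overnight at 4 °C, washing for over 2 hours between them.

Look for the cephalic neuropil, head cords and commissures, and two tail cords. Support for this procedure is qualitative and concerns the monoclonal against Drosophila synapsin. Check other antibodies on digested and undigested aliquots, structure by structure.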